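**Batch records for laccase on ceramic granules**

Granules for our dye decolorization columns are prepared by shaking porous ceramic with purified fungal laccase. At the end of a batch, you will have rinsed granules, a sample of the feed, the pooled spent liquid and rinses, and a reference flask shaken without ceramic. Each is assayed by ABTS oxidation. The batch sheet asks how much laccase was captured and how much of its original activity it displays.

1. **Determine total protein in the feed and the pool.** Shaking with ceramic may inactivate unbound laccase even when the reference flask is fully stable, so missing units need not be captured units.
2. **Blank with buffer shaken with granules, and inspect for precipitate.** Shed material can distort the assay, and precipitated protein would pass for bound protein.
3. **Compare U/mg in the feed and the pool.** A drop beyond replicate scatter signals inactivation in the liquid.
4. **Enter yield as (feed protein − pool protein)/feed protein.** Inactive dissolved laccase then counts correctly as unbound. This requires nearly pure enzyme.
5. **Enter effectiveness as total granule activity/(bound mg × feed U/mg), using matching assay conditions.** Dividing by missing units would blame the granules' enzyme for losses in the liquid.
6. **Label activity-based yield as apparent.** It can be about double the protein-based value. That factor is not established for ceramic, so record both.
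7. **If U/mg falls, try gentler shaking and compare activity per gram of granules.** Less inactivation does not guarantee a more active batch.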